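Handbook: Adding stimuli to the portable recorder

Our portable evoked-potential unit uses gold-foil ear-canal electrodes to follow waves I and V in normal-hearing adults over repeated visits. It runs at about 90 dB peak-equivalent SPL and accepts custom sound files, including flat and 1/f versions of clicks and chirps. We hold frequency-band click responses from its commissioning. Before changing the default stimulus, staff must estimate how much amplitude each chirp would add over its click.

1. Record frequency-band responses to the chirps themselves. Shifting archived click bands misses the shrinkage that loud chirps cause at the cochlear base, probably by staggering its on-frequency drive and its drive from intense low frequencies.
2. Equate each pair's energy and magnitude spectrum, so that only timing differs.
3. Run every stimulus unmasked, then with spectrally matched noise highpassed at 8, 4, 2, 1 and 0.5 kHz. Neighbouring subtractions isolate the bands, and the last recording supplies the lowest.
4. Align each band's pair and integrate absolute amplitude over roughly 2–5 ms (wave I) and 5–9 ms (wave V), adjusted to your latencies.
5. Report 100 × (chirp − click)/click, bootstrapped over participants. Synchronization alone cannot make this negative.
6. Favour the flat chirp unless your results disagree. A 1/f tilt adds no percentage apical gain but can cost about a third of the highest band, leaving modest wave-V benefit and little or none for wave I.

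These sizes rest on thin evidence at one level, so repeat the check whenever the level changes.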